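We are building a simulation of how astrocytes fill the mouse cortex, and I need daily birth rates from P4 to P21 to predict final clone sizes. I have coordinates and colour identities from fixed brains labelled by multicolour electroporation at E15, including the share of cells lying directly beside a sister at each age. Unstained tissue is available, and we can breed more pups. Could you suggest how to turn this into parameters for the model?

Most people would first divide the frequency of adjacent pairs by an assumed pair lifetime and call that the birth rate. Your simulated clones would then keep growing through the third week, when real ones change little after P7. The lifetime is not constant, because later sisters move less and some apparently never part. Roughly 20% of cells remain in these doublets while division dwindles almost to nothing.

Above all, take birth rates from EdU incorporation, supported by Ki67, and give separation its own age-dependent parameter. I would work in this order.

1. Clean up the lineage assignments. Keep colour combinations occurring at under 2%, and link cells less than 600 µm apart, adjusting that limit to the spread of your scarcest colours.
2. Make doublets a target for the model to reproduce. Using a three-dimensional cutoff of one mean nuclear diameter, around 6 µm, find 100 × cells in doublets / labelled astrocytes scored in every animal. Include P21 to capture pairs that outlast proliferation.
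3. Fit movement from new pups fixed at P4 and P7, each injected with EdU either 24 or 48 hours beforehand. The difference in sister spacing between delays constrains speed, and the difference between ages constrains slowing. At P7, expect average spacing below one territory diameter.
4. Stain your stored tissue for Ki67, scoring paired and unpaired cells. Allow noncycling doublets in the model from the first week, but do not assign them birth dates from this stain.
5. Record the depths of doublets and EdU-positive pairs. Place simulated births according to the latter, which should favour upper layers, even though doublets occur throughout.

A reasonable model will roughly double clone size between P4 and P7, then level off while retaining its doublets as territories enlarge. Treat 20% as a loose target, since the evidence is limited and the cutoff matters. Crowding is only a suggested reason for stalling, so test it before building it in.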